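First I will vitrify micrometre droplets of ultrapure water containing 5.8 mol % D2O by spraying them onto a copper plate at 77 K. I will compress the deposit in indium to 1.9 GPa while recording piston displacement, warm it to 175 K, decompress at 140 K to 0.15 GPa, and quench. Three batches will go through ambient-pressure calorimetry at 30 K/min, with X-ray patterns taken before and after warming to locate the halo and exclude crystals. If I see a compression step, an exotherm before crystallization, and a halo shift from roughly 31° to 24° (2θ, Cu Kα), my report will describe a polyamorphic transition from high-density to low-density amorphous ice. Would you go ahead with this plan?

Does 5.8 mol % D2O make this behave differently from ordinary water? Exchange turns most of it into HDO, about 11% of the molecules, but these join the same hydrogen-bond network. Full deuteration shifts the relevant transitions by only a few kelvin, so this fraction should move them by tenths of a kelvin. Nothing here would concentrate it as freezing concentrates a salt.

What if the droplets are not completely vitrified? A few percent could freeze, and some vapour could condense alongside them. However, ice I itself amorphizes above roughly 1 GPa at 77 K, and compression collapses porous deposits. Annealing at 1.9 GPa then drives these components towards the same dense glass, so the treatment shrinks the initial differences. Closing voids will contribute to piston travel, but mainly at low pressure, apart from the sharper densification step.

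Could the sample crystallize or expand prematurely? The 175 K anneal is fairly close to crystallization, but the crystallization temperature rises with pressure and lies above this at 1.9 GPa. Decompression at 140 K to 0.15 GPa should yield relaxed high-density amorphous ice while stopping short of conversion to the low-density form. If either margin were crossed, the first X-ray pattern would show Bragg peaks or a halo already near 24°, so the plan would catch it.

Might the exotherm be mere relaxation, or crystallization in disguise? With a wavelength of 1.54 Å, Bragg's law turns 31° and 24° into characteristic spacings of about 2.9 and 3.7 Å. That change is far too large for relaxation within the dense glass, and the positions match the two amorphous forms. Ice I also scatters near 24°, but gives sharper peaks with companions near 40° and 47°. A subsequent crystallization exotherm would further show that the product of the first event was still amorphous.

Yes, I would go ahead as planned. If those observations recur across three batches, I am confident they support the proposed polyamorphic transition.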